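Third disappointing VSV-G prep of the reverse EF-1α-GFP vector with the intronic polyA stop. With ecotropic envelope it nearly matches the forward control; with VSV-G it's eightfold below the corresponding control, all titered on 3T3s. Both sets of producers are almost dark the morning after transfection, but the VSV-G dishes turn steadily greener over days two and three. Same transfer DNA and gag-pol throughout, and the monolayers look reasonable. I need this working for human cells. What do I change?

Your VSV-G virus is most likely reinfecting the producers, which ecotropic virus can't do in human cells. The stop is spliced out of packaged genomes, so the new proviruses express GFP, explaining the delayed greening. Their transcripts are also antisense to your vector genome, probably restoring the double-stranded RNA that the stop prevented. Reuptake consumes particles too, but should affect the forward control similarly. Your good ecotropic titer argues against missplicing.

To check, make small reverse and forward preps with and without a reverse transcriptase inhibitor from transfection onward (10 µM nevirapine for HIV, or AZT for MLV). Dark producers confirm reinfection, and recovered titer shows it causes the loss. Pellet and wash the virus before titering, using the treated forward prep to control for drug carryover. Collect separately at 24, 36 and 48 hours, since harvesting early and concentrating may be enough. If the inhibitor rescues titer, scale that up.

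VSV-G entry needs acidic endosomes, so also try 20 nM bafilomycin A1 for three hours before the next-day medium change, or cotransfect shRNAs against ATP6V0A2, ATP6V0B and ATP6V0C. Rescue is partial for lentivirus and uncertain for MLV, so include untreated dishes. Leave out the RNAi suppressor Nodamura B2 unless paired preps show a benefit. It can lower ecotropic MLV titer once the stop is present, though its effect with VSV-G is uncertain.

If your targets are a cell line, the surest route is to keep the ecotropic envelope and give them its receptor, mouse Slc7a1 (mCAT-1), transiently or stably. Amphotropic, GALV and RD114 envelopes also enter 293T cells, so they won't prevent reinfection.

For primary cells, stay with VSV-G and, if needed, use PKR-knockout producers or cotransfect adenoviral VA RNA. If greening persists despite the reverse transcriptase inhibitor, look for syncytia and try a half or a quarter as much VSV-G plasmid.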